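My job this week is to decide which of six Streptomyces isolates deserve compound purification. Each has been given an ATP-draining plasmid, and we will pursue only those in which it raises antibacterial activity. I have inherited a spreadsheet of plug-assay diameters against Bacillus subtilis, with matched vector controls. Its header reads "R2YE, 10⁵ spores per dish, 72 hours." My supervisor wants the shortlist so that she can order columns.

The header says 10⁵ spores per dish, which is crowded enough to switch on the controls, probably through starvation. Ranking these diameters could discard isolates that respond well. Zones also compress differences: with d ≈ a + b·log₁₀(C), the concentration ratio is about 10^(Δd/b). An extract dilution series gives me b, provided the active compounds are similar.

The shortlist must therefore wait for replating at about 10³ viable spores, on 20 mL of R2YE with no phosphate supplement, at 28 °C. That number is only a starting point, and experience varies between laboratories, so I will check each pair at 10⁴ and 10⁵ as well, taking equally covered plugs on days two, three and four.

I will judge each isolate where both strains grow reliably and its control is barely active, weigh dried mycelium from cellophane plates, and confirm promising pairs with fresh cultures. No isolate gets dropped until its mycelium and agar extracts have been compared with its control's on the same LC-MS. For the purification itself, dense plates may still be best.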